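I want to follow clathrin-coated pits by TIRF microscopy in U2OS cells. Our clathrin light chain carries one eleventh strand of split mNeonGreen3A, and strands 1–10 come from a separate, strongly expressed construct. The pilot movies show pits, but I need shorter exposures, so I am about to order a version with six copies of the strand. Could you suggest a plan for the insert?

The usual design repeats the full strand between glycine-serine spacers, but with mNeonGreen3A that adds little light. Expect even four native copies to be only about a third brighter than one. The repeats probably stick together through hydrophobic residues, although that explanation rests on structure prediction.

Change the repeat before ordering. Keep positions 1–13 in every copy, dropping the final aspartate and two methionines, which the barrel hardly needs. Make versions ending in one or two added aspartates, so that neighbors may repel, each with and without tyrosine replacing phenylalanine 12. Retain five-residue spacers.

Fuse each candidate to your light chain as a six-copy array, because single tags can conceal the defect. Include the native array, matching single tags and intact protein. Express a reference fluorophore from the tag's transcript, and supply excess strands 1–10 with another marker. Rank constructs by their median green-to-reference ratio in marker-positive cells, using widefield illumination. Before returning to TIRF, confirm that emission is unchanged and inspect highly expressing cells for aggregates, which could be mistaken for pits.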